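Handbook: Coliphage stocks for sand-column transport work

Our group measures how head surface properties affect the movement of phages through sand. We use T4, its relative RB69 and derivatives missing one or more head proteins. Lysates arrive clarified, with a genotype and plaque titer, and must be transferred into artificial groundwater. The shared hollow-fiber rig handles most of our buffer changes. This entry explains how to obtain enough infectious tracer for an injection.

1. Check deletions in combination, because T4 lacking both gp24 and Hoc can lose infectivity on the rig despite being retained.
2. Exchange that strain by gravity size exclusion, collecting the void-volume peak, to avoid pumping.
3. Pilot any variant before using the rig, since evidence is slim and may not extend to RB69. Include its parent and an unpumped aliquot to distinguish processing losses from buffer effects.
4. Divide total PFU (titer × volume) afterward by total PFU beforehand, because concentration hides losses. Scale up only after repeatedly recovering enough.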